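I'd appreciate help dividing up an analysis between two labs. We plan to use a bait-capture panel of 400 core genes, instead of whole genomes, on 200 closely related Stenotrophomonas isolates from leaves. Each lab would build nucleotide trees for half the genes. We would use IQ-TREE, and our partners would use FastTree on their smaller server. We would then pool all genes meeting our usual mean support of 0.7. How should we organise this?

Have both labs use the program your threshold was set for, IQ-TREE. Capturing the genes still gives you nucleotide trees of close relatives, where FastTree can report much higher mean support. Your partners' half could pass almost untouched while yours is filtered, making a gene's inclusion depend on which lab received it.

Share one script that runs ModelFinder, `-fast` and SH-aLRT, averages the internal supports, divides by 100 and accepts scores of 0.7 or more. Each lab should check its fraction retained and record the program and cutoff. Give the smaller server fewer genes if necessary.

If your partners must use FastTree, both labs should first score the same 30–50 genes on a 0–1 scale. Agreement on which genes pass lets them keep 0.7. Similar rankings with shifted scores make a separate FastTree cutoff worth trying, though it may not hold and must be verified on further genes. Substantially different rankings rule out any matching cutoff.

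Until you have confirmed that the choices match, pool only genes scored in IQ-TREE.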